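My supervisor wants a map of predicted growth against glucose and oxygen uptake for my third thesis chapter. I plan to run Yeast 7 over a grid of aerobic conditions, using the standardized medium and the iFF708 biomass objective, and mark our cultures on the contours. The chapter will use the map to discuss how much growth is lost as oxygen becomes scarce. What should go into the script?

The chapter's argument rests on the corner with plenty of glucose and little oxygen, and that is where Yeast 7 overpredicts in this setup. A high-flux loop through a mitochondrial aspartate transport reaction inflates growth there, even with both uptakes specified. If I simply swept the grid, I would understate the cost of scarce oxygen.

So this line goes above the sweep:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

It applies to the whole grid, and the aspartate-glutamate exchanger stays as it is. At each point I'll constrain glucose and oxygen to that point's coordinates, maximize growth and store the value. For our cultures I'll do the same with their measured uptakes. With the block and both constraints, this model correlates well with measured growth.

Raising ATP maintenance to lower the surface would leave the loop available, so I won't start there. The behavior isn't established for anaerobic growth, and I'll keep the oxygen axis within our aerobic range. I'll draw the figure from the edited model and state the edit in the caption.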